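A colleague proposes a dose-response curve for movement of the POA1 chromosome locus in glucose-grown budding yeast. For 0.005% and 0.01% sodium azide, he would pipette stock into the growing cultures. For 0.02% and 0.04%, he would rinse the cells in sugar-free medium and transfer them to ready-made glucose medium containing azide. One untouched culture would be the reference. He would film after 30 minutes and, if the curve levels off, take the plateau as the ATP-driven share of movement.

Most people would first plot all four points against concentration and fit a saturating curve. That fails here because the handling changes halfway along the axis. In glucose-grown budding yeast, 0.02% azide slows POA1 about twice as much when added directly as when given after a sugar-free wash. That ratio has not been established at his other doses, but if something similar holds, the switch could flatten a rising curve into a false plateau. Doubling the washed values would be no sound correction.

I recommend these changes:

1. Deliver every dose the same way. Direct addition is convenient for a series and requires no extra work.
2. Divide one log-phase culture among the doses and a zero-dose control that receives the same volume of water. Match cell density and hold the medium near pH 5.8.
3. Stagger the additions so that each sample is filmed at 30 minutes, with a frame every 0.5 seconds for a minute.
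4. Fit the effective diffusion coefficient, K, and plot 1 − K(treated)/K(control) against dose. Repeat with independent cultures.
5. Before comparing any point with data from washed cells, split a culture between both procedures at that dose, each with its own azide-free control. If slowing agrees, either procedure will serve under those conditions. If it differs, keep the data separate, and measure ATP by luciferase assay, internal pH with the calibrated sensor pHluorin, and cell volume before assigning a cause.

Even a real plateau would not give the ATP-driven share of movement. Azide also acidifies these cells, and acidification or shrinkage can slow motion with little ATP loss. He should run the whole series by direct addition, state the steps exactly, and present it as a dose-response curve for azide.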